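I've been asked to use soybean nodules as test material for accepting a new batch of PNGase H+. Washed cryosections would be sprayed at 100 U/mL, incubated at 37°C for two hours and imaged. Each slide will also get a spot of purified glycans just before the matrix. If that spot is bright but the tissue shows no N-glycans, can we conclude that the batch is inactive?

The bright spot would dispose of the natural worry about the mass spectrometer. Still, this test judges a reagent by its product while assuming that the substrate is available, and nothing in the preparation holds that substrate in place. Uncrosslinked proteins may be carried off in washes, or end up inaccessible after dehydration. Then good and bad enzyme look identical. My purified glycans need neither retention nor release, so they wouldn't warn me, and I might reject a sound batch.

Fresh-frozen soybean nodule sections can yield no N-glycans even with active enzyme, probably for one of those reasons. Not every lab finds the same, so I should verify the test material first.

I'll make it from nodules fixed for 24 hours in 10% formalin and embedded in paraffin. Once dewaxed and rehydrated, sections get 30 minutes of steaming in citraconic buffer near pH 3. I'll dry them directly, since the water exchange used for PNGase F would take away the acidity this enzyme needs. A trusted batch, tried on both fixed and frozen sections, should tell me which is usable. Only if the new batch fails where the trusted one succeeds will I blame it.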